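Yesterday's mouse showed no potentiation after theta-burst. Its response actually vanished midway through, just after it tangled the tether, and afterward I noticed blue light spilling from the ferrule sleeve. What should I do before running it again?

Fix the light path first. The tangle most likely pulled the ferrules apart or damaged the connection, so exclude yesterday's session as a technical failure.

- Replace the sleeve, since hairline cracks are easy to miss. Clean both ferrule faces with isopropanol and seat them so they touch.
- Measure patch cord output while gently flexing it. Replace the cord if power is low or flickers.
- Check that the mouse is well, the cap is firm and the implanted ferrule isn't chipped or loose. A loose cap needs veterinary attention.
- Reseat the recording connector, which took the same tug.

Then run a short input-output curve. If it matches the earlier responses, you're ready. If the response is still absent with good cord output and normal background activity, the implanted fiber has probably broken or shifted, so use another mouse and check the histology.

Some of the theta-burst may have been delivered, so wait a few days and collect a fresh 20 to 30 minute baseline. A rotary joint and less tether slack should help prevent a repeat.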